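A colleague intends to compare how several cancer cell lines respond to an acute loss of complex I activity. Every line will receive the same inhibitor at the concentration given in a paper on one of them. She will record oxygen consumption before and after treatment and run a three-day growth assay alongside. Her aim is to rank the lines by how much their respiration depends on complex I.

A line that is only partly inhibited would be ranked as less dependent on complex I, when it may just need more drug. These differences can be large and vary by compound. B16-F10 melanoma needs about twentyfold more BAY 87-2243 for acute blockade than SKOV3 or HCT116, but about twofold more EVP 4593. Her growth assay is no safeguard, since lines can slow equally despite such a gap.

She should run concentrations on both sides of the published one in every line, with matched DMSO at no more than 0.1%. After basal readings, she adds inhibitor, oligomycin, separately titrated FCCP, and rotenone with antimycin A. Each line gets the lowest dose that eliminates FCCP-stimulated respiration.

That dose should slow parental growth relative to vehicle while leaving isogenic complex I knockouts unaffected. This test, rather than the size of the dose, is her guide to specificity. In permeabilized cells, ATP synthesis should collapse on pyruvate/malate and continue on succinate.

I would approve the comparison once each line has its own checked dose.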